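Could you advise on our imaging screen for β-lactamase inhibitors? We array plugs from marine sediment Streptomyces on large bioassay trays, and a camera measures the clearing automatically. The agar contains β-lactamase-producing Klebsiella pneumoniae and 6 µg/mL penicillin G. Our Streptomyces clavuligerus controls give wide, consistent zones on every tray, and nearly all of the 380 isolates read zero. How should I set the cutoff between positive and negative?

Most people would first derive a cutoff from the blanks and the strong controls. However, a weak producer may make no zone for your camera to measure. At 6 µg/mL, partly inhibited β-lactamase probably still protects the lawn, and consistent S. clavuligerus zones cannot reveal that limit.

Change the trays first. Array day 7–8 soy agar plugs on matched trays at 0, 6 and 60 µg/mL penicillin G, adding 0, 10 or 100 µL of 60 mg/mL stock per 100 mL of agar. Require a confluent lawn and no clearing around sterile plugs, and include a weak producer if you have one. The high dose rests on limited evidence, so if growth thins, titrate to the highest concentration giving an even lawn.

Then score each position against the sterile plugs on its own tray. Penicillin-dependent clearing marks a candidate, even if it appears only at 60. Clearing without penicillin indicates an antibiotic, which could hide an inhibitor. Confirm candidates with nitrocefin, and label isolates blank throughout as "not detected" under those conditions.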